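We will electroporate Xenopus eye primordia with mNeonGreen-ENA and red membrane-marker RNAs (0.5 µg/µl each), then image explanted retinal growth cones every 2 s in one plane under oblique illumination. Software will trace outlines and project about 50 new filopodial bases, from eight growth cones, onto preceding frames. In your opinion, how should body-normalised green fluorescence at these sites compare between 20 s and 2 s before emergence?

ENA binds actin barbed ends and promotes their elongation, and it clusters at the leading edge as filaments converge into a nascent filopodium. That clustering precedes visible protrusion by seconds, so sampling every 2 s should resolve it. Normalising to the growth cone body largely removes differences in expression and overall bleaching.

Could local membrane build-up brighten these sites for any membrane-associated protein? To account for the rise, folding or thickening would have to increase the red marker by a similar proportion. The growth cone periphery is thin and flat, and ENA concentrates into puncta through protein binding, so geometry is unlikely to be the main contribution. The red channel already records this at the same sites, and any build-up would push the green signal in the same direction.

Body-normalised green fluorescence should therefore be higher at 2 s than at 20 s before emergence, with most of the increase in the last several seconds. Individual sites will vary, but the average across roughly 50 events should show the rise.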